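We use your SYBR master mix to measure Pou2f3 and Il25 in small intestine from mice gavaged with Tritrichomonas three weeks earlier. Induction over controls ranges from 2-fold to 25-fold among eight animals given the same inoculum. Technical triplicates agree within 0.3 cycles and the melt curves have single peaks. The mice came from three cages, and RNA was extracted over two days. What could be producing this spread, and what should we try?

The spread most likely comes from the mice or tissue sampling, since tight triplicates and single melt peaks argue against a master mix problem. First, plot each animal's delta Ct by cage and extraction day, and check whether Pou2f3 and Il25 rise together.

If they do, suspect real differences in colonization. Equal doses can establish unequally, and protists settle and lose viability during dosing. Measure load by qPCR on cecal contents, which tends to track ileal tuft transcripts better than fecal load does. If you only stored feces, they can reveal failed colonization, but similar values won't rule out different cecal burdens. If load tracks induction or cage, resuspend the inoculum before every gavage, dose promptly and mix bedding among colonized cages.

Sampling position is next, because the response is usually strongest distally and patchy. Take the same 1 to 2 cm of ileum, measured from the cecum, avoid Peyer's patches and stabilize it immediately.

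If values split by extraction day, or reference Cts vary by more than about a cycle at equal input, check RNA integrity. Then re-extract any remaining tissue and reverse transcribe everything together, normalizing to two references such as Hprt and Rplp0.

If only Il25 scatters, its low abundance may be responsible. Run no-RT controls, treat with DNase, and add Dclk1 or Trpm5 as stronger markers.

Should it remain unexplained, DCLK1 staining will show whether tuft numbers really differ. Some spread is normal in this model, so keep all eight animals and analyze delta Cts rather than fold changes.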